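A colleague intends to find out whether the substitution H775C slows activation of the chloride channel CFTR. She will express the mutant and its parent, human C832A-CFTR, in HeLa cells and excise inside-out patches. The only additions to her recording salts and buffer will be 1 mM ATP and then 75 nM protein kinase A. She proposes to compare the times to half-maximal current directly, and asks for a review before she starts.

Her comparison is sound. Cysteine mutants need extra care when a modifying reagent is applied, because in inside-out HeLa patches C832A-CFTR itself responds. The reagent MTSET doubles or triples its current, and 50 µM MTSES inhibits it strongly and permanently. Labs differ on this, so anyone using those compounds should first try them on their own parent construct.

Her patches, however, will receive only ATP and kinase. With no modifying reagent present, no reagent response can be mistaken for an effect of H775C. She should record both constructs and compare their activation times as proposed.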